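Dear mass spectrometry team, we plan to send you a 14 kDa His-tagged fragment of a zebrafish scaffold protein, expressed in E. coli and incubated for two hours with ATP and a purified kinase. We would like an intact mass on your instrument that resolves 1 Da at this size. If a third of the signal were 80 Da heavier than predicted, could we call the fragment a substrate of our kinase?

Resolution is the customary concern, but yours is ample for an 80 Da step. The weak point is that material from a routine strain is being assumed normal. Laboratory stocks have traits of their own that can imitate the effect being sought. An inbred fly stock can hatch poorly without any added mutation, so a low hatch rate alone says little about a mutant.

Your equivalent would be a heavy peak that predates the reaction, crediting an inactive kinase with a substrate.

Proteins without kinase domains can leave E. coli already phosphorylated, probably by the bacterium. That is known from limited Phos-tag evidence, but a mass cannot date a phosphate either. Please send unreacted fragment, with and without phosphatase. Existing phosphate should appear as a heavy peak that treatment reduces. If it does, treat your batch with untagged alkaline phosphatase and repurify on Ni-NTA. Then submit time-zero and two-hour reactions, and attribute only the growth of the heavy fraction to the incubation.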